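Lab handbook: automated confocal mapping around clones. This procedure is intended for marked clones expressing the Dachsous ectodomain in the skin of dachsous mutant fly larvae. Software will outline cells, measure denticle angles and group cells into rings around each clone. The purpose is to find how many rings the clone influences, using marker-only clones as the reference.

1. Also make expressing and marker-only clones in fat mutants of matched background. With tendon sources, weak shifts two cells away occur even without this binding partner, probably nonspecifically. Clones need checking for the same effect, since precise angles cannot reveal a shift's cause.

2. Inspect the outlines with genotypes hidden, and exclude cells between clones. Irregular rows and multiple sources confuse distance.

3. Calculate (anterior-pointing − posterior-pointing)/(all denticles, including sideways) per ring and larva. Match belt positions and keep each clone's anterior and posterior sides separate, so opposite turns do not cancel.

4. Check that ring one shows no clear repolarisation in fat mutants, because they must represent the response without binding.

5. Subtract each mutant's marker-only baseline, since their starting patterns differ. Then try subtracting the control's change from the experiment's, with a confidence interval across larvae. This assumes similar, additive nonspecific effects.

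6. Report only consecutive rings that clearly exceed the control and follow the inner ring's turn, because the outermost altered ring alone may exaggerate range.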